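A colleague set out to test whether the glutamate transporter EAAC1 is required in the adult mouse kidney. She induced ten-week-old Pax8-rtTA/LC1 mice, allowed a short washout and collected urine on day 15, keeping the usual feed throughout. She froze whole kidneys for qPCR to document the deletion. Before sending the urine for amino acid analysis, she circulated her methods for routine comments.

The main weakness is that a mild result would be uninterpretable. Transcript loss shows that production has stopped, but persistent tubule cells may hold a stable transporter for weeks. Cortex can lag behind medulla, so even a whole-kidney blot could mislead. Usual feed also leaves reserve capacity untested.

She should first examine pilot mice at two, four and five weeks, blotting cortical and medullary membrane fractions separately and co-staining for a proximal tubule marker. Subtracting the normalized knockout-to-control ratio from one gives depletion, which should reach roughly 90% in the relevant segment.

Her default should be urine on days 35–36, after 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30 for all mice. Groups matched for induction age should begin isocaloric 18% or 40% casein by day 28 and cage habituation on day 32. She should assay the full panel and repeat the blots on the final kidneys.

That calendar is extrapolated from another transporter. If her pilot shows that EAAC1 disappears quickly, she can collect sooner.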